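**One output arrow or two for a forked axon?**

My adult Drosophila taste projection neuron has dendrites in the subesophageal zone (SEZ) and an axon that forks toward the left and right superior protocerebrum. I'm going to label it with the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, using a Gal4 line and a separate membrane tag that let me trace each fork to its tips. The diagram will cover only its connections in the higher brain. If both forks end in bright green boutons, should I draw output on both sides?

**Best answer:** What matters is where your boutons sit. With this stock, adult brains show green in the SEZ under different taste projection neuron drivers, no matter whether the neurons have dendrites or terminals there. That becomes a problem when someone takes green near SEZ dendrites as proof that they release transmitter. Such a claim requires a comparison without Gal4, then support from membrane labeling and a second release-site marker.

Your arrows rest on strong synaptotagmin-eGFP, a synaptic vesicle marker, in traced axon endings in the higher brain. The SEZ staining could turn out to be background or real synapses, and your evidence for those endings would be the same.

Just do the usual mapping. Follow each fork through the stack, mark its green boutons, and name the region they occupy. You don't need another cross for this diagram. If both forks carry the bright boutons you describe, draw two output arrows, one in each hemisphere.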